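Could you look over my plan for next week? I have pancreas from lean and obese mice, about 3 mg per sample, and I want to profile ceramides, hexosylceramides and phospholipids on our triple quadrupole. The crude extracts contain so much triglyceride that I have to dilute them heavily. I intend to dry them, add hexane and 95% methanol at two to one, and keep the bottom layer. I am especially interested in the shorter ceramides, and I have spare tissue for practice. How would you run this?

Run as written, your plan would give clean spectra that understate ceramides and might miss the minor ones altogether. With 5% water, expect their signal to fall by more than half compared with water-free methanol, because they move into the hexane much as cholesterol does. Do not count on the shorter species escaping, as there is no evident chain-length trend.

Switch to 2% water. You will give up only about a quarter of the ceramide signal, remove most triglycerides and cholesteryl esters, and keep the phospholipids and hexosylceramides. Going completely dry lets noticeable fat through.

1. Prepare one batch of solvent by making 2.0 mL of water up to 100 mL with anhydrous methanol. Small errors in water matter here.
2. Spike the tissue before extraction with a standard for each class, including deuterated ceramide. This accounts for losses but will not bring back a vanished peak.
3. Dry each extract, then add 2 mL of hexane and 1 mL of your solvent.
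4. Vortex for 30 seconds, three times over, and centrifuge for five minutes.
5. Save the top layer separately. Take the bottom layer to dryness under nitrogen at 30°C.
6. Redissolve it and dilute less than you do now, which may more than repay the ceramide loss.

Use your spare tissue first, because the evidence behind these estimates is limited and obese pancreas may behave differently. Partition pooled extract at 0%, 2% and 5% water, three tubes each. Quantify every class in both layers, allowing for dilution and response, and divide the methanol amount by the total. Check that the standards follow your endogenous lipids, and settle on the least water that gives acceptable triglyceride removal.

Should you need more ceramide, shake the saved hexane with fresh methanol phase, combine the methanol layers, and check fat carryover again. Avoid extra hexane washes, which would be expected to remove still more ceramide.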